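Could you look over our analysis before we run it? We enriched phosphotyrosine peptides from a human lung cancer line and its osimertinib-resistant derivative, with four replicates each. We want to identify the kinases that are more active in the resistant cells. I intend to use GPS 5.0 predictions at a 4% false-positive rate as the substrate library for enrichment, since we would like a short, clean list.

I would start at 15%. With these tyrosine models, tightening to 4% strips away unshared sites proportionally faster than shared ones. Distantly related kinases end up with similar substrates, so your list could contain one signal under several names.

1. Score one human reference proteome without filtering, retain known phosphotyrosines, and build libraries at 15%, 9% and 4%.
2. Within each library, compute J = |A ∩ B| / |A ∪ B| for all pairs of substrate sets. Tally the kinases having any J of roughly 0.5 or above. This tally is your main guide.
3. Connect those pairs in a graph coloured by kinase family, and look for mixed clusters.
4. At 4%, count kinases per site and bin sites by number of database listings. Compare neighbouring bins using Kolmogorov-Smirnov tests. An upward trend suggests bias toward familiar sites, a possible but unconfirmed source of the overlap.
5. Run enrichment with the library that has the lowest tally and adequate coverage of your data.

If a resistance hit belongs to a remaining cluster, follow up the whole cluster.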